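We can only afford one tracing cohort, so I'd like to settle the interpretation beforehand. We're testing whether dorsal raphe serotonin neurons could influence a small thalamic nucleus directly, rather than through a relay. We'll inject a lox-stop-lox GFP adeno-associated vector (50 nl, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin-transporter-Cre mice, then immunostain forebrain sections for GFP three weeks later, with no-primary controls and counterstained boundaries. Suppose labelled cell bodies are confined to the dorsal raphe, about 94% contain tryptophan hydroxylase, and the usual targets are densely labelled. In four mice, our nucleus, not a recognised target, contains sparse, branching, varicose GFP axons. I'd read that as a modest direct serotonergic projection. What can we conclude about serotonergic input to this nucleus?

Your reading requires that the axons are truly labelled within the nucleus, that they come from the dorsal raphe, and that the particular cells supplying them are serotonergic.

Your controls and counterstained boundaries support the first point, and branching with varicosities suggests a terminal field more than fibres of passage. Finding it in four of six mice is plausible for a sparse projection sampled by small injections. The origin is also well supported. Some thalamic neurons express the serotonin transporter during development, but your reporter arrives in adulthood, and labelled cell bodies are confined to the raphe.

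Transmitter identity is less secure, because it rests on GFP implying Cre and Cre implying serotonin. A lox-stop-lox cassette leaves GFP in the sense orientation, so read-through or loss of the stop sequence can permit expression without Cre. You are delivering 2.5 × 10⁸ particles, and immunostaining can make weak expression conspicuous. The dorsal raphe also contains non-serotonergic neurons with long projections.

Does 94% colocalisation dispose of that? It describes the labelled population, whereas your axons could come from a handful of cells. For every thousand labelled neurons, about sixty would lack detectable tryptophan hydroxylase. Some may be staining failures, but a few real non-serotonergic cells could supply a sparse field in an unexpected target, and do so reproducibly across mice. Dense labelling of the usual targets cannot exclude this, and no-primary controls cannot either, since leaked GFP is real GFP.

The identity therefore has to be established in the axons themselves, which needs no second cohort. Reserve sections through the nucleus, co-stain for GFP and serotonin transporter or serotonin, and assess overlap within individual fibres by confocal microscopy, using a usual target as the positive reference.

On GFP alone, you can conclude that dorsal raphe neurons send a sparse direct projection of undetermined transmitter identity. Call it serotonergic only if those fibres double-label, which would establish an anatomical route for direct influence while leaving its function untested.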